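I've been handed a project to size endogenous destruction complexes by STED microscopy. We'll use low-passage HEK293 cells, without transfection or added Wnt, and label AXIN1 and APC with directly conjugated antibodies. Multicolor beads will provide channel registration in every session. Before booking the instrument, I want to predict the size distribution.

Misaligned channels would be the standard fear, but the beads take care of that. Less obviously, these untouched cells still manufacture proteins from the viral DNA that immortalized them. If such a protein clumps my targets together, better optics will only measure the clump more precisely.

E1B-55k can do this to AXIN1, APC, DVL2 and tankyrase. So I may get roughly one perinuclear object of 1–4 µm per cell, plus whatever small foci survive a threshold dominated by it. Pooling them would inflate the mean size and understate the number. Other labs' pictures are mixed, so I must check that prediction here.

I'll co-stain E1B-55k, since position alone proves nothing. Its shell is about 220 nm thick, and STED may resolve it from the core, making the two appear not to overlap. I'll therefore fill the three-dimensional mask, report enclosed or overlapping objects separately, and only then threshold the dim foci. I'll confirm the distribution after knockdown with two independent siRNAs and in cells lacking E1B-55k.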